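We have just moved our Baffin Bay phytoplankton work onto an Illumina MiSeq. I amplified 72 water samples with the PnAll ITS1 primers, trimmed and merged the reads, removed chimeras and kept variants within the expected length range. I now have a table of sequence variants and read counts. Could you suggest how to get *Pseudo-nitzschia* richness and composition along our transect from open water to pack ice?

Assign taxonomy before you count or normalize that table. PnAll binds perfectly to *Fragilariopsis oceanica*, whose product, seen at 190 bp in fragment analysis, survives your length filter. It enters during PCR, so changing instruments does not remove it. If it takes half the reads, all your *Pseudo-nitzschia* percentages fall by half. Its preference for cold, salty water could turn that error into a convincing trend along your transect.

1. Assemble ITS1 references for regional *Pseudo-nitzschia*, *Fragilariopsis* and other polar diatoms, and check them for primer matches. A database containing only your target genus can force outsiders onto the wrong names.
2. Run products of known identity through the pipeline. You need no electrophoresis offset, but primer trimming shortens reads, so confirm that your length window retains real targets.
3. Align each variant to the references and label it as confirmed *Pseudo-nitzschia*, confirmed non-target or unassigned. Require a close match across its length that clearly beats other genera. Amplification alone does not establish even the genus.
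4. Merge variants of the same species, including the *P. seriata* genotypes, and count confirmed species per sample. Add unassigned variants for a generous upper estimate.
5. Calculate each species' proportion as its reads divided by all confirmed *Pseudo-nitzschia* reads in that sample. If there are none, richness is zero and composition is undefined.
6. Tabulate *F. oceanica*, other non-targets and unassigned variants separately as fractions of all reads.
7. Plot the transect again with unassigned reads in the denominator. If the pattern changes, identify the responsible variants through phylogenetic placement or sequenced local isolates before interpreting it.

Present the results as proportions of amplified ITS1 copies. Restricting the denominator is justified by the sequences' identities, but its agreement with cell proportions is untested. You can check that by electron microscopy counts on a few preserved samples.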